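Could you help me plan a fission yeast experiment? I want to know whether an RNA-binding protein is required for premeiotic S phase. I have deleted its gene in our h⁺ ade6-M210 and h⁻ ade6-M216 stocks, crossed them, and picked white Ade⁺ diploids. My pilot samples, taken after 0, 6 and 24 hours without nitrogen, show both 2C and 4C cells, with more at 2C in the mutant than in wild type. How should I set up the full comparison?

Remake the diploids from prototrophic mat1-P H1Δ17 and mat1-M H1Δ17 parents, which cannot switch, and select for both mat1 alleles. Adenine selection does not stabilize mat1. Cultures like yours contain cells expressing just one mating type, which should stay at 2C and imitate your phenotype, along with mating cells that inflate the higher peaks.

1. Link natMX to one mat1 allele and hphMX to the other. Delete your gene in both parents with a third marker.
2. Mate on malt extract agar, and streak the next day onto yeast extract agar with nourseothricin and hygromycin.
3. Inoculate fresh colonies at OD600 0.025 into minimal sporulation liquid with nitrogen but no amino acids. Grow to 0.3–0.5, wash three times without nitrogen, and resuspend at 0.5.
4. Run matched wild type, mei3Δ for 2C arrest, and mei4Δ for replication without spores. Exclude clumps and check by microscopy.

Switching is the likely cause of the mixture, although that is unproven. Verify your cultures with map3 and mam1 promoter reporters in different colors. Starved cells should turn on both.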